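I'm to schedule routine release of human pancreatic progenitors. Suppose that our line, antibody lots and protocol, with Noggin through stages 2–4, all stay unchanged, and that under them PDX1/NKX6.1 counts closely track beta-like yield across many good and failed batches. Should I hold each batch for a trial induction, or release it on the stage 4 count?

Antibody drift is the obvious worry, but the lots are the same. More interesting is that I'd be letting an early marker vouch for a later ability, which misleads when failures look just like successes. That happens without BMP inhibition, where double-positive cells can carry intestinal CDX2 and induce badly. It also happens after a brief LDN193189 treatment, which removes that warning without improving yield.

For the count to fool me, however, poor batches must score well. Here they score poorly, and the link to endocrine output holds for exactly the line and treatment I'll be using. I'm approving no protocol change. Trial inductions would only add delay, so I'll stain for PDX1 and NKX6.1 and release on the count.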